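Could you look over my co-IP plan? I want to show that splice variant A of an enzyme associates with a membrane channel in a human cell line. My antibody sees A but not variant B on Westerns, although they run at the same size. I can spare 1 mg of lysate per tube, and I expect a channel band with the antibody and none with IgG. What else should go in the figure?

Add lysate from cells that lack A but can still make B. A pulldown uses roughly 50 to 100 times more lysate than a blot lane, under different binding conditions, so Western specificity may not carry over. One PKM2 antibody that blots cleanly brings down PKM1 and IP3 receptors from HeLa CHAPS lysates even without PKM2. Yours needs checking for the same behavior, and IgG cannot do that because it lacks your antibody's binding site.

Set up four tubes together: wild-type and A-knockout lysate, each with your antibody or an equal amount of IgG. Save 10 µg of lysate per input lane.

Blot inputs and eluates for A, B and the channel, putting A and B on duplicate membranes since they comigrate. Use a B-selective antibody on the eluates even if the input looks blank.

Channel that persists above IgG in the knockout leaves the variant unresolved, and I would then try another antibody validated by knockout IP. Name A only if the channel disappears from the knockout pulldown while remaining in its input.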